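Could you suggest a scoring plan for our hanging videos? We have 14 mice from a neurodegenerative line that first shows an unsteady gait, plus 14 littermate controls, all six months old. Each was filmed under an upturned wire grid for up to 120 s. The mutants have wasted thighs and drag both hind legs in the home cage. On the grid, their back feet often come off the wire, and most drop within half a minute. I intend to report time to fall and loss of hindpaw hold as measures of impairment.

Your intended reading suits these animals. Hindpaws leaving the wire can mislead when mice are uncoordinated but still strong. In that situation, healthy animals climb and sometimes hang by their forelimbs, ataxic ones cling and pause, and both may last until the cutoff. An error count then penalises the controls.

Your mutants, however, have wasted thighs and drag their legs. They lack the strength to keep their back feet attached, so dangling is reasonably read as impairment, and their early falls make latency informative.

1. Code the videos so that the scorer is not told the genotypes.
2. Use latency to fall as the primary outcome, and report how many mice in each group reach 120 s.
3. Count losses of hindpaw hold, noting those that lead straight to a fall. Ordinary climbing movements do not count.
4. Divide each count by time spent hanging, since early fallers have less time to accumulate events.
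5. Compare genotypes with the mouse as the unit, reading shorter hangs and more frequent grip loss as worse function.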